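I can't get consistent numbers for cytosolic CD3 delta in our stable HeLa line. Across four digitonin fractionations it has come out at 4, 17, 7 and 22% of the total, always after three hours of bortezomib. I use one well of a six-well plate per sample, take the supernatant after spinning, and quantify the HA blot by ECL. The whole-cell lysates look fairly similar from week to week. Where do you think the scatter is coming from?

Most likely you are carrying variable amounts of ER membrane into the supernatant. CD3 delta is a membrane protein and usually stays mostly in the ER even with the proteasome blocked, so a little stray pellet can swamp the cytosolic signal.

Start with your existing blots. Reprobe for calnexin and GAPDH, and compare the HA band sizes. Dislocated CD3 delta should be largely deglycosylated and run faster than the ER form. Then consider these causes in order:

1. Membrane carryover is the answer if the 17 and 22% samples have more calnexin and glycosylated CD3 delta. One well gives a tiny, easily disturbed pellet, so pool two or three, take only the top three quarters of the supernatant, and respin at 100,000 g for 30 minutes. Correct for the volume left behind. Keep this spin even if calnexin looks clean, since a microfuge leaves small transport vesicles in the supernatant that ER markers can miss.
2. Uneven permeabilization is likely if the low samples retain GAPDH in the pellet. Extraction depends on digitonin per cell, so fix the cell count, volume and time, and use aliquots of one fully dissolved stock. Titrate around 0.005 to 0.03% for 10 minutes on ice, choosing the lowest dose that releases nearly all the GAPDH.
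3. ECL may be distorting the ratio if your percentage changes with exposure. A saturated pellet or total band inflates the cytosolic share. Run 2.5, 5, 10 and 25% of the total lysate on the same gel and read the supernatant against that curve, ideally with fluorescent secondaries.
4. Bortezomib activity may vary, which similar total HA levels don't exclude. Use single-use aliquots and check polyubiquitin accumulation against a vehicle control.

For the next run, split one treated suspension into three, fractionate each separately, and load each twice. Disagreement between duplicate lanes points to the blot, and disagreement between preps to the fractionation. If both are tight, look at weekly differences in confluence or treatment.

If fractionation stays noisy, measure the deglycosylated share in whole-cell lysates, using a PNGase F-treated lane as the marker.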